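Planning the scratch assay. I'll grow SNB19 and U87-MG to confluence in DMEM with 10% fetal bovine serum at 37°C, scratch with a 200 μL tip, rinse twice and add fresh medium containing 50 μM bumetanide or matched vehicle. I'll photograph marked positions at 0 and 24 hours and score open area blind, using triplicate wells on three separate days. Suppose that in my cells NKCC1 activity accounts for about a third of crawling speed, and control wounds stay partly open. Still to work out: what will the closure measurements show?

Closure over 24 hours in serum reflects division as well as crawling, so it is worth asking whether bumetanide could leave a wider gap simply by reducing cell numbers. That would take substantial death or growth arrest. At 50 μM for a day, bumetanide is generally well tolerated by glioma cells, and these start confluent, with roughly one doubling at most available. A modest slowing of division would contribute little beside the loss of a third of their crawling speed. Division continuing in both arms is more likely to dilute the percentage difference slightly. A cell count and viability stain at the endpoint would document this.

Serum albumin also binds bumetanide, but the free concentration would have to fall to around the low micromolar range or below to lose much inhibition. With only 10% serum and 50 μM drug, it should remain comfortably above that. Since your control wounds stay partly open, complete closure won't conceal the difference either.

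You should see less closure with bumetanide in both lines, by roughly a quarter to a third relative to vehicle. For example, if controls close 60% of the initial area, treated wounds should close roughly 40–45%. Express each field as area closed relative to its own starting image, keeping initial widths similar, and compare each line with its own vehicle control. U87-MG will probably give more ragged edges and noisier scores, but the reduction can reasonably be read as mainly slower migration.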